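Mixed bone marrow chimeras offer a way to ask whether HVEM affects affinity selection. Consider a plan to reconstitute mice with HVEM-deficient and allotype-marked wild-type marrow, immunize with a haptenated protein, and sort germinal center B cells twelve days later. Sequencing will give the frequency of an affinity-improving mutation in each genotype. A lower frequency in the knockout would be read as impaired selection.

That reading can overstate the defect, because wild-type cells living alongside HVEM-deficient cells can carry the mutation more often than usual. Proliferation assays have a similar weakness: reduced division of the wild-type partner can explain most of a mutant's lead.

Make a second set of chimeras at the outset, replacing the knockout marrow with marrow from wild-type littermates. Match the reference marrow preparation, allotype arrangement, ratio, cell dose and immunization. Divide recipients about evenly, since the comparisons that matter run between animals.

Score the mutation frequency within each population in each mouse, and plot all four groups. Let M and Rm be the means for the knockout and its partner, and W and Rw those for the littermate and its partner. The knockout's change is M − W, and its partner's is Rm − Rw. Their difference is the corrected gap, which by itself hides who moved. Obtain confidence intervals for all three, with mice as replicates and experiments as blocks.

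Judge the selection defect under competition from M − W, and report any enrichment in the partners as a separate finding.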